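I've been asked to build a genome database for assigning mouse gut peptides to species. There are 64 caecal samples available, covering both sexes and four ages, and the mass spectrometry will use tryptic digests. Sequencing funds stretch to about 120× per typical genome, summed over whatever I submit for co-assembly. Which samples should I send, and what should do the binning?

Sending everything is tempting, but I'd be buying breadth with depth. Once each observation holds just a few events, treating it as a continuous quantity lets sampling noise pass for pattern.

Here I'd have under 2× per mouse. CONCOCT's logged, pseudocount-padded profiles could put short contigs in the wrong bins, and their peptides would inherit the wrong species.

A coverage-based binner can thus do worse with more samples. If I use one, I'll send 16, covering each age and sex, at 7.5×, and keep their coverages separate. If I want all 64, I'll fit a multinomial mixture to raw counts on contigs over 1 kb, where extra samples can help. Reports from other labs conflict, so I'll first simulate 120× split 5, 10, 20, 40 and 80 ways, and choose by precision, recall and adjusted Rand index.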